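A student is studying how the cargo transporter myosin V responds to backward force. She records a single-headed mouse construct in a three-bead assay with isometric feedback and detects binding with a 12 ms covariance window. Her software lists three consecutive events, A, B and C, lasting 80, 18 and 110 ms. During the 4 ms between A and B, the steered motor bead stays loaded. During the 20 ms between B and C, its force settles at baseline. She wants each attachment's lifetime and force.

**How many attachments should she count?**

She should count two. Feedback recordings can contain fleeting covariance rises without detachment, which fool even detectors requiring a full return to the unbound level. Combine events only when the gap is under twice the window, here 24 ms, and motor-bead force does not revisit baseline. A and B satisfy both requirements. C is a real rebinding because force relaxed beforehand.

**Should she begin by deleting B, which is below the 24 ms dead time?**

No, combining comes first. The attachment lasted 80 + 4 + 18 = 102 ms, and deleting B would leave only 80. She should average force from 2 to 100 ms and subtract the settled baseline after B. Using the loaded interval after A would push her answer toward zero.

**How far can she trust this rule?**

It is a practical guide drawn from cardiac myosin, so she should compare fits using several gap limits and no combining. Force cannot decide cases near zero load, and sluggish feedback can conceal a true release followed by quick rebinding.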